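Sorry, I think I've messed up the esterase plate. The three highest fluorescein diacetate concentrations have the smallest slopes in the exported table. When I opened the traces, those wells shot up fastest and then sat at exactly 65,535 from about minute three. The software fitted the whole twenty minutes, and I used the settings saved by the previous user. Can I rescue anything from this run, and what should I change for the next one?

You can probably rescue most of it. The reader's ceiling is 65,535, so your fastest wells saturated the detector, and fitting the flat stretch dragged their slopes down.

To recover this run:

1. Export the raw readings and discard everything from the point where each well passes about 55,000.
2. Refit the early linear part, probably the first two minutes, using the same window across wells where possible. Aim for at least five points.
3. Subtract matching no-enzyme slopes, since fluorescein diacetate hydrolyses spontaneously.
4. Treat wells with only two or three usable points, or curvature from the start, as estimates to repeat.

For the next plate:

1. Set a fixed gain that puts your highest expected fluorescein concentration at about 70% of full scale.
2. Include fluorescein standards in assay buffer, because the signal depends on both gain and pH.
3. Read every 10 to 20 seconds, starting immediately after enzyme addition and running fewer wells at once if necessary.
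4. If traces still bend early, dilute the enzyme five- to tenfold throughout, and fit only the first 10% of conversion.

Repeat the whole concentration series, since raw slopes at different gains aren't directly comparable, and save the settings under your own name. Opening the traces was exactly the right check.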